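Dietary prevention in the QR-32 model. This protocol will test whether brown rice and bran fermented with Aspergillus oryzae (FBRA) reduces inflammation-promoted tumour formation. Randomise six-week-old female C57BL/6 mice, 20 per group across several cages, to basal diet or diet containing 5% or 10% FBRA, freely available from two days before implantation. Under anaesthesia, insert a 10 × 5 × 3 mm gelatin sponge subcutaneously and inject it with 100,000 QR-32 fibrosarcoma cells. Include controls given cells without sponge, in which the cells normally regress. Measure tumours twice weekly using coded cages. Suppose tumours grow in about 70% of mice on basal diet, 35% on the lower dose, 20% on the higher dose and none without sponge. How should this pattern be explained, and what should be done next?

Supplementing at 10% raises the question of underfeeding, since energy restriction can suppress tumours. However, rice and bran are nutritious foods for mice, feeding is unrestricted, and the substitution should change energy density by a few percent at most. Cutting incidence from 70% to 20% through poor condition would require substantial restriction or illness, which this diet is unlikely to cause. Routine weighing will document condition.

The pattern is best explained by FBRA reducing inflammation-promoted tumour formation. The sponge recruits inflammatory cells whose reactive oxygen and nitrogen species and growth factors let otherwise regressing QR-32 cells progress, and the sponge-free controls confirm that dependence. Incidences of 14, 7 and 4 out of 20 support a dose-related trend, although these numbers cannot distinguish the two doses.

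Next, recover sponges during the first few days, count infiltrating neutrophils and macrophages, and measure inflammatory cytokines and oxidative DNA damage. Reductions would point to dampened inflammation, while an unchanged response would direct attention to the tumour cells or their immune clearance.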